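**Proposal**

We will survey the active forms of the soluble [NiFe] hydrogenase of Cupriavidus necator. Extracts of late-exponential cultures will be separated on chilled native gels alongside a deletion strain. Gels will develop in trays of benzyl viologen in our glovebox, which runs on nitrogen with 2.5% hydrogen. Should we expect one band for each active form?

**Review**

The proposal lets one convenient assay strength define the whole list. Targets differ in what it takes to make them visible, and those falling short get recorded as missing. Immunologists meet this with an antibody that recognises one receptor variant on donor cells. Engineered cells carrying that variant can barely stain and be misclassified, probably because they display much less receptor.

Here the possible shortfall is substrate. The glovebox gives about 20 µM dissolved hydrogen, against 800 µM under the pure gas. With a cyanobacterial Hox enzyme, a few percent can conceal even a major complex. That evidence covers one enzyme and leaves the mechanism open, so for Cupriavidus I only suspect an undercount.

Because hydrogen pressure may decide which forms appear at all, please base the survey on gels sealed in anoxic 1 mM benzyl viologen, flushed with 100% H2 at a safely vented station and held under it throughout. Develop a glovebox duplicate with identical load, dye and timing. Any band exclusive to pure hydrogen, and absent from the deletion strain, would confirm the suspicion and should join the list.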